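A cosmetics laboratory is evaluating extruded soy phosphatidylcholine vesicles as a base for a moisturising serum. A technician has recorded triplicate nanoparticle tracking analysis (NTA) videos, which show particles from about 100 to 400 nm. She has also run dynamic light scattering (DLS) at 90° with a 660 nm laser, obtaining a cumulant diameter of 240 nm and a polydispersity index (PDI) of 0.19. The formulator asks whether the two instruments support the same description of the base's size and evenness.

**1. These sizes straddle 350 nm, where a thin shell scatters almost no red light at 90°. Why does that matter?**

It is tempting to match NTA to DLS by multiplying the counts by d⁴[sin(qd/2)/(qd/2)]², with d the diameter and q the scattering vector. Here that factor peaks around 225 nm and drops to zero around 350 nm, muting both ends of the distribution. This is probably why converted relative variances tend to fall some 40% short of the PDI. The serum base could even appear to meet the usual 0.1 limit for uniformity. Conversion generally brings the means no closer, and it cannot recover particles the camera missed.

**2. What should the technician calculate?**

She should leave NTA weighted by number. For each replicate, she estimates the distribution by iterative maximum likelihood, beginning with equal probability in every bin. She stops once chi-squared between the measured and predicted mean squared displacement histograms changes by under 1%. Sizing each track directly usually exaggerates the spread. An imposed lognormal usually narrows it and is acceptable only if its likelihood is comparable.

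From the counts Nᵢ at diameters dᵢ, she obtains pᵢ = Nᵢ/ΣNᵢ, the mean m = Σpᵢdᵢ and the relative variance RV = Σpᵢ(dᵢ − m)²/m². She then reports m beside the cumulant diameter and RV beside the PDI, stating each weighting.

**3. What would count as agreement?**

A mean of roughly 190–240 nm and an RV of about 0.14–0.24 would be ordinary, although RV occasionally strays 0.08 from the PDI. Together, such values would describe a moderately polydisperse base. Larger gaps call for testing both instruments with monodisperse beads and looking for aggregates. These tolerances rest on limited experience with extruded phosphatidylcholine, and meeting them does not prove that either width is the true one.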